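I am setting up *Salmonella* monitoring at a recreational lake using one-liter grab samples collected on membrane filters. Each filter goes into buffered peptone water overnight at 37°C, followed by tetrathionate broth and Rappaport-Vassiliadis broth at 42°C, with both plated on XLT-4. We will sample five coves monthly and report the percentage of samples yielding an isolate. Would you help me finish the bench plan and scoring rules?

Add one XLT-4 plate per filter, streaked directly from the peptone water when you inoculate the broths. Filters collect the same water-exposed cells that swabs do, and these can grow during pre-enrichment yet fail in both selective broths. Your current plan would call such samples negative.

Working at BSL-2, incubate the direct plate and both broth plates at 37°C and examine them at 24 and 48 hours. Purify up to three suspect colonies for agglutination or PCR. One confirmed isolate from any plate makes the sample positive. Reserve "not detected" for samples negative on all three.

Use all three routes from the first month and record them separately. Broth recovery can sag for months, so plot prevalence with and without the direct plate before interpreting a seasonal dip.

Support for this comes from limited work with creek swabs. Your warmer Rappaport-Vassiliadis incubation may change the gain, and plain pre-enrichment at 37°C may let competitors crowd the direct plate. Note any overgrowth, and track the monthly share of all positives that both broths missed.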